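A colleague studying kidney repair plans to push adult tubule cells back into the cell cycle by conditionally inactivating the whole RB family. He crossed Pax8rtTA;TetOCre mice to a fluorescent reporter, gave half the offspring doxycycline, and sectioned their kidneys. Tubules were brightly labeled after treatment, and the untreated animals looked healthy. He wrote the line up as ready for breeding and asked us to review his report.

Our review asked for one more organ before approval. Tissues should be chosen by where the mutation could cause disease as well as by promoter activity. This driver recombines in thymic epithelium without doxycycline, however quiet the target organ looks, and disabling the RB family there can produce lethal overgrowth. Healthy reporter mice offer no reassurance, because fluorescence does not drive proliferation.

He should section thymi, especially from never-treated animals, co-stain for EpCAM, and score the labeled fraction of epithelium. If he finds labeling, he should pilot the experimental genotype, watching breathing and comparing thymus weights with Cre-negative littermates.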